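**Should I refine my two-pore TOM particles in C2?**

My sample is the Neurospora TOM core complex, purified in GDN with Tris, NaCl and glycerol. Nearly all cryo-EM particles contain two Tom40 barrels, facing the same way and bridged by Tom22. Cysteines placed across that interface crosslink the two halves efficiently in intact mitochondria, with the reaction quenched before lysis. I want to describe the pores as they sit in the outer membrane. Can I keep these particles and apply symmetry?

Yes, keep them, and use C2 if an unsymmetrized map supports it.

Two barrels in a micelle deserve suspicion when they could have met after extraction. The mitochondrial SAM complex, for instance, can join upside down through exposed edge strands, leaving its gates open. The remedy there is to include 200 mM arginine from solubilization until the protein leaves the affinity resin, so that fewer artificial pairs form.

Your crosslink places this interface in intact mitochondria, before any detergent was present. Quenching before lysis guards against the link forming later in the extract. The shared orientation also fits the known architecture of TOM. You have a native dimer, and an effort to obtain single copies would take you away from the structure you want. Leave the purification alone and process normally.

1. Use 2D classification to remove ice, empty micelles and damaged particles, while retaining rare views.
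2. Generate an initial model without symmetry, and clean the particle set further by 3D classification.
3. Refine in C1. Compare the two halves, paying attention to whether the small Tom subunits are equally occupied.
4. If the halves agree, refine in C2 with independent half-sets. The density should become clearer. If a feature seen in C1 smears out, use the C1 map to interpret it.
5. To look for differences between individual pores, expand the symmetry and classify with a mask around one barrel. Use only local refinement afterward, and keep both copies of each particle in the same half-set.
6. Estimate local resolution, build the model and check that your cysteine positions are close enough to explain the crosslink.

When you write it up, present the crosslinking alongside the map, since it connects your detergent structure to the arrangement in the membrane.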